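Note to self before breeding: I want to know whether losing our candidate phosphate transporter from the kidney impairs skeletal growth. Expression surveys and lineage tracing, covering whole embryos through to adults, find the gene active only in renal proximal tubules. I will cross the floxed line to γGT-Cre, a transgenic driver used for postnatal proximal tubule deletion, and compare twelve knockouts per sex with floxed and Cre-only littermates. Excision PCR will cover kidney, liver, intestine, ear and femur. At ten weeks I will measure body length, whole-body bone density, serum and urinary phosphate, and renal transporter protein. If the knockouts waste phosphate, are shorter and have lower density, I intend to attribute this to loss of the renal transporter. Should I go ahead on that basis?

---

Your attribution rests on the knockout affecting the skeleton only through the kidney, and you have not yet measured where this driver acts in your cross. Suppose it also recombines in cartilage, bone or intestine, perhaps briefly in the embryo. Transgenic drivers can do this, and deletion in a growth plate could shorten a mouse while renal deletion independently caused phosphate wasting. A whole-femur PCR might even underrepresent that small population.

For this account to work, however, the transporter must normally do something in those cells. Your expression surveys find it only in proximal tubules, and the lineage tracing, which should record even transient embryonic activity, agrees through adulthood. Deleting a gene where it is never used should be harmless. A rare missed population remains possible, but it would have to escape both methods, express Cre and matter for growth. That is much less plausible than a renal effect, and your excision panel will reveal any widespread recombination anyway.

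The transgene could instead impair growth by itself, through its insertion site or Cre toxicity in the tubules. Your Cre-only littermates would show that. The floxed littermates similarly account for any effect of the unrecombined allele. Incomplete deletion or compensation by other transporters could hide a phenotype, but neither would produce the positive result you describe, and you are measuring the renal protein directly.

There is also the possibility that smaller bones give a lower density reading, as they do when density is measured per unit area. That bears on whether the bone is poorly mineralised, but it would still reflect impaired skeletal growth. Likewise, altered vitamin D or calcium handling might carry part of the effect, yet these would be downstream of losing the renal transporter, which is all you propose to claim.

I am fairly confident that the design supports your inference as it stands. Set up the cross, and if the knockouts lose the protein, waste phosphate and fall below both control groups in length and density, attribute that to loss of the renal transporter.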